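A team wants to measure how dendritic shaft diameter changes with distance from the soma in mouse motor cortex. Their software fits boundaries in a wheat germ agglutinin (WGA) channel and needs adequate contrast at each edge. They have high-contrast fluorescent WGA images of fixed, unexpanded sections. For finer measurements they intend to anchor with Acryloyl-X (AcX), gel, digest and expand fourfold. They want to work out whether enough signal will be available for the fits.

Begin by following the label through the preparation.

1. A tissue volume V holds N fluorophores, so its mean intensity I₀ is proportional to N/V.

2. Only a fraction R remains after processing, leaving RN.

3. Linear expansion by E gives a volume E³V. Mean intensity therefore becomes I = I₀R/E³, or I₀R/64 here. Allowing for dilution alone overestimates it by a factor of 1/R.

4. Retention requires attachment to the polymer, which AcX provides through amines. Antibodies have many lysines and keep roughly half their signal. WGA has few, and much of it apparently escapes. Thus neither a large I₀ nor the antibody value assures usable edges.

5. It follows that the pattern should pass to a molecule with independent anchors. Permeabilize mildly, apply biotinylated WGA at 5–20 µg/mL overnight or longer, and wash well. Add acrylamide-modified streptavidin at 10–20 µg/mL overnight and wash. These amounts are suggestions that need tuning.

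6. Only now treat with AcX, gel and digest. The streptavidin copolymerizes in place, so losing WGA no longer erases the pattern.

7. Readout needs vacant binding sites, so exclude free biotin. Wash away protease, incubate overnight in about 1 µM biotin-coupled fluorophore, wash and expand. Dye added this late also escapes polymerization damage.

8. The argument supplies no value for R. The evidence is qualitative and findings conflict between labs, so verify it locally. Image one directly labeled anatomical volume before and after expansion at matched settings. Then R = S(after)/S(before), where S is integrated, background-subtracted signal. Process the transferred label and a no-WGA control in parallel.

9. Set exposure and test the fits on that expanded pilot. Dim centers call for thinner sections or longer incubations, while uniform dimness calls for trying shorter digestion. Restrict measurements to major dendrites, and divide their diameters by E.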